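A tag-cleavage assay is meant to show how much endoplasmic reticulum a yeast cell sends to its vacuole for recycling. The tag is counted once vacuolar enzymes cut it free. The reducing agent DTT stimulates recycling but probably hinders the cutting, so it can rank below starvation even when it is the stronger trigger.

Similarly, blocking the proteasome with MG132 should preserve an introduced protein that the proteasome normally destroys. Yet long, heavy dosing can deplete its messenger RNA, for unknown reasons, and leave less protein. In both assays, the treatment reaches a second process on which the readout depends.

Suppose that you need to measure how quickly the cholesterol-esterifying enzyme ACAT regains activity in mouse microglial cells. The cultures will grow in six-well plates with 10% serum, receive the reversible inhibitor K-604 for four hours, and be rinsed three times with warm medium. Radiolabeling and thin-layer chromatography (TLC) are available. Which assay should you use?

Any assay in living cells leaves them to supply one ingredient of the signal, and a treatment that changes this supply will seem to change the enzyme. Ester formation needs cholesterol, as the tag needs cutting and the protein needs its message. Here, however, the error runs upward. Cholesterol collects around inhibited ACAT, so a labeled oleate pulse after washout overshoots vehicle and exaggerates recovery.

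Give the solubilized enzyme a fixed excess of cholesterol instead. Inhibition by K-604 survives this preparation.

1. Harvest treated and vehicle wells before washout and at intervals from 15 to 120 minutes.
2. Lyse in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors.
3. Mix 10 µL with 100 µL of micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate), and chill for five minutes.
4. Add about 10 nmol of albumin-bound labeled oleoyl-CoA for ten minutes at 37°C.
5. Extract, count the ester after TLC, and report activity per milligram of protein against time-matched vehicle.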